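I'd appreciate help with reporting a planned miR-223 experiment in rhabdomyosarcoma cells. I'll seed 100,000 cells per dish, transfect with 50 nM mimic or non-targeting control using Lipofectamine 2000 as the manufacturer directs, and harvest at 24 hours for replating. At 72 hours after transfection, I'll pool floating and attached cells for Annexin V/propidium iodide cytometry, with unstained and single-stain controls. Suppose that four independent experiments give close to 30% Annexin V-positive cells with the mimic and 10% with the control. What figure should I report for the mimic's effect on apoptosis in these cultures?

I first want to know what separates the two sets of dishes besides the miR-223 sequence. Lipofectamine 2000 can stress and kill cells, and it may account for part of the control's 10%. However, both arms receive the same reagent and the same concentration of RNA. For delivery toxicity alone to explain the result, it would have to kill an extra fifth of the cells in the mimic arm in four independent experiments, and I see no reason for that imbalance. The mimic could sensitize cells to transfection stress, but that would still be an effect of the mimic in these cultures.

Next I consider whether handling losses cancel. Cells already floating at 24 hours may be discarded during replating, perhaps more of them with the mimic. That would tend to understate its effect, and a large distortion would require substantial death in the first day, when target proteins are generally still declining. At 72 hours, floating and attached cells are pooled, so the main opportunity for selectively losing dead cells is covered. Any membrane damage from harvesting is shared by both arms and is unlikely to create a gap this large. The measurement is a fair comparison of the cells present at that time.

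I would report an increase of about 20 percentage points in Annexin V-positive cells at 72 hours, from 10% with the non-targeting control to 30% with the miR-223 mimic, which is about threefold. I would give the confidence interval from the four paired differences and show the propidium iodide-negative and positive fractions as early apoptotic and late apoptotic or dead cells, respectively. No further correction for Lipofectamine is needed.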